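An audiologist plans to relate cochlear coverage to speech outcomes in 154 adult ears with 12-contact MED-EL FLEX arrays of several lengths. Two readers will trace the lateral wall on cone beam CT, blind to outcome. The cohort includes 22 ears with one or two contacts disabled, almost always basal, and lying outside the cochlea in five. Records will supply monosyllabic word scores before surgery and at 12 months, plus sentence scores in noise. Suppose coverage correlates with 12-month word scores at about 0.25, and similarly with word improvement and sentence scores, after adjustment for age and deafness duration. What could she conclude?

With 154 ears, a correlation of 0.25 has a rough 95% confidence interval of 0.10 to 0.39, treating ears as independent. Chance is an unlikely explanation, but coverage accounts for only about 6% of the variation left after adjustment. Blind tracing keeps outcomes from influencing the measurements. Agreement with word improvement and sentence scores adds consistency, although these related measures are not independent replications.

Could the disabled contacts distort the relationship? They would need to make measured coverage misrepresent how far stimulation reaches, or substantially depress scores in the ears with low coverage. Reach is set by the most apical active contact, and switching off a basal one leaves that unchanged. These ears also retain ten or eleven channels, generally enough to preserve speech recognition. The five with contacts outside the cochlea make up about 3% of the cohort, and CT records their actual, shallower insertion. The 22 ears can therefore stay in the analysis.

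She could conclude that greater cochlear coverage is modestly associated with better word recognition, greater word improvement and better sentence recognition in noise, after accounting for age and deafness duration. This is an observational association across adults with FLEX arrays, and it is too weak to predict an individual patient's score well.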